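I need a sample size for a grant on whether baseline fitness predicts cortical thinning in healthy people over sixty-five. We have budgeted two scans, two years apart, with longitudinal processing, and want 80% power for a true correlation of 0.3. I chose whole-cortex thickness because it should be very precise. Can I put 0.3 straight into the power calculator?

That would leave you badly underpowered. Whole-cortex averaging discards real between-person variation in thinning about as fast as it discards noise, so budget for the reliability of an average region, or only a little more.

1. Find comparable cohorts with at least four scans spanning over four years. Adjust for nonlinear age trends, sex and scanner, and call the variance of annual percentage slopes S.
2. From repeat scans days to weeks apart, take half the variance of paired percentage differences as E.
3. Your design's reliability is R = S/(S + E/2).
4. Enter 0.3 × √R in the calculator, reducing it further if fitness is measured noisily.

Required enrolment grows roughly as 1/R. With two scans over two years, R may well be below a quarter, so expect to need upwards of four times as many people. Repeat the calculation with several sources for S and E, since a favourable estimate may not carry over to your cohort.

Also cost a longer interval. Waiting four years replaces E/2 with E/8, which helps far more than adding an intermediate scan.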